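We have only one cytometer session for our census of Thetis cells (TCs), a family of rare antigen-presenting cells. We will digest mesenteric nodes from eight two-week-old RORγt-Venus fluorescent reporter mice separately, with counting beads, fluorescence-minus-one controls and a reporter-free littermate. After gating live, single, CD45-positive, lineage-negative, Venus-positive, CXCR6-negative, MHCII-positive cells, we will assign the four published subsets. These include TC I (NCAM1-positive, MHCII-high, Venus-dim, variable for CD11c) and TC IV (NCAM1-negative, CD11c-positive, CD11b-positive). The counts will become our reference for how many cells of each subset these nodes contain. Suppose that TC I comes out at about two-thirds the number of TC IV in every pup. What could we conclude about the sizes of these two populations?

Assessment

With rare cells, counting noise comes to mind first. A hundred events carry about ten percent error, which could blur one pup's ratio, but eight pups falling in the same direction would happen less than once in a hundred tries if the measured populations were equal. Bead errors affect both subsets in a tube alike and cancel in the ratio. Digestion could favour one subset, although nothing here points to a large difference, so that is just the usual limit of counting recovered cells.

The Venus gate is different, because we already know that TC I is dim. Its fluorescence will spread around a low mean, and any part overlapping autofluorescence will be discarded before NCAM1 is considered. A brighter subset would lose far less. The fluorescence-minus-one controls and reporter-free littermate show where negative cells end, but cannot tell us how many real TC I cells lie below that boundary.

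The loss needed to change the story is modest. If we captured nearly all TC IV and two-thirds of TC I, equal populations would give exactly the supposed result. If we captured half of TC I, it would really be a third larger than TC IV. With a threshold near the peak of a dim population, small shifts move many cells. Every pup shares the reporter and gate, so the bias would repeat across all eight and pass into our reference.

We could thus be confident only that fewer TC I than TC IV cells pass this gate. The TC I count is a lower bound, and the true ranking remains open, since undercounting is a credible risk of unknown size. In our one session, we should save events without a Venus cutoff, then compare Venus in NCAM1-positive, MHCII-high cells passing the other gates against the littermate. A peak clear of background would support the two-thirds figure, whereas one running into the boundary means that TC I must enter the reference as a minimum.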